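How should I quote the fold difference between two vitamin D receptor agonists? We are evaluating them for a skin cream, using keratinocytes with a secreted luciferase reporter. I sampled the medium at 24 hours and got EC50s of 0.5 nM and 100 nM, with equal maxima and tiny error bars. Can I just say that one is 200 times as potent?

Repeat the full curves at several times, say 8, 24 and 32 hours, allowing dilutions for a 100-fold shift. With a reporter that builds up, a slower agonist's EC50 can keep falling after the other's steadies, greatly changing the fold difference. Tiny error bars cannot expose this. Recalculate the ratio at each time, and compare onset with an early target transcript at each compound's 24-hour EC80. If the ratio moves across independent experiments, quote every value with its time. Until then, say "200-fold at 24 hours, possibly very different earlier or later."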